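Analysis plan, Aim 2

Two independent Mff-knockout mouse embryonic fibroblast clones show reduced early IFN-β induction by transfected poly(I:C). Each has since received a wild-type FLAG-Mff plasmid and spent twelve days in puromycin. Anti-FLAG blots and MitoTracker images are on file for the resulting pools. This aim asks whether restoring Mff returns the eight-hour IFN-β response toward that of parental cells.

Twelve days of selection makes these stable wild-type add-backs, in which excess phosphorylation of the AMPK site, serine 146, can prevent interferon rescue. Our blots and images cannot exclude this, as phosphorylated Mff remains competent for fission.

Given the sparse evidence, we will measure each pool's phosphorylated-to-total Mff ratio against parental cells. The deciding comparison will be unselected wild-type transfectants versus empty vector, stimulated about 24 hours after lipofection and blotted likewise. Stable non-phosphorylatable S146A will provide confirmation. An unresponsive, heavily phosphorylated pool will not count against a role for Mff.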